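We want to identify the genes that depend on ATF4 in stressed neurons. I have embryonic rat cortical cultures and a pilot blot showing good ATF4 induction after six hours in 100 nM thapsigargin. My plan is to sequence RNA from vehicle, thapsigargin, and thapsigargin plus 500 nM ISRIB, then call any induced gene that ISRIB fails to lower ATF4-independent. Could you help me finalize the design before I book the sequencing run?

Your classification requires ISRIB to remove ATF4, and in these neurons it may barely lower it. The same treatment suppresses ATF4 in HEK293 cells and non-neuronal neighbors, yet neurons can keep it while recovering part of their general translation. You could label real targets as independent, while the genes that do fall might reflect glia. The evidence is narrow and other labs' findings are mixed, so run this pilot first.

1. Add a fourth condition, thapsigargin plus the PERK inhibitor GSK2606414 at 2 µM. Blot all four to learn whether ATF4 can be suppressed in your preparation.

2. Give HEK293 cells the same thapsigargin and ISRIB in parallel. Loss of their ATF4 verifies the stock.

3. Co-stain ATF4 and MAP2 at about 6 and 24 hours. Quantify nuclear ATF4 after background subtraction, keeping MAP2-positive and MAP2-negative cells separate. This is the decisive test of your design.

4. At five hours, label sister wells for 30 minutes with 50 µM homopropargylglycine in methionine-free medium. Detect incorporation by click chemistry in individual neurons, with a cycloheximide control.

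5. For every readout, calculate the fraction reversed as (thapsigargin − thapsigargin with drug)/(thapsigargin − vehicle). Zero means no reversal, and one means a return to baseline.

6. Check whether CHOP and the ATF4 target heme oxygenase 1 persist, which would suggest that the downstream program is still running.

If translation partly recovers while neuronal ATF4 hardly moves, ISRIB is active but cannot serve as your ATF4-off condition. Define dependence with a verified ATF4 knockdown and a matched control, each with and without stress. You can also sequence the PERK inhibitor arm, but describe its hits as sensitive to PERK inhibition, since that affects more than ATF4. Keep the two drugs separate throughout the analysis.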